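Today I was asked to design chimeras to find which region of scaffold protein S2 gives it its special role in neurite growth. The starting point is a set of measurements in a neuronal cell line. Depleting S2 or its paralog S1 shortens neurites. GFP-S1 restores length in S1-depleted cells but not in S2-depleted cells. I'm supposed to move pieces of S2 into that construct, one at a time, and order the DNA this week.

The whole mapping project assumes that native S1 cannot replace S2, and all I have is a failure of GFP-S1. Its self-rescue is no guarantee, because GFP might leave just enough activity or partner access for S1's routine work. In that case, a successful chimera might merely relieve interference from the tag, and I would mislabel it as revealing a specificity region.

So my first order will be knockdown-resistant, untagged S1 and S2, with GFP expressed separately. I'll test them in both depletions beside GFP-S1 and empty vector, blot for protein levels, and compare neurite lengths with both unrescued and undepleted cells.

If plain S1 restores the S2-depleted cells, it substitutes at that dose, and this assay gives me no S2-specific function to map. If it is adequately expressed and rescues its own depletion, yet fails where S2 succeeds, I'll go ahead with untagged chimeras.

The original reading may survive, as there is too little evidence to say how often tags mislead this way. The chimeras can wait until I know.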